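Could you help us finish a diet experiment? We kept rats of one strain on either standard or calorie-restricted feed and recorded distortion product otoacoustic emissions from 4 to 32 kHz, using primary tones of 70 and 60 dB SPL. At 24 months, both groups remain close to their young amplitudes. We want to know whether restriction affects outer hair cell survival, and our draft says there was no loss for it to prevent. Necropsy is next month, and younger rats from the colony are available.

Hold that conclusion until you have counted the cells. In aging mice with good hearing, emissions can look almost young even where about half to three quarters of the outer hair cells have disappeared. The remaining cells may be enough, basal cells may contribute, or the frequency map may be imperfect. Your groups could therefore have similar amplitudes and very different survival. The size of this effect is known from males of one mouse strain, so your own tissue must settle it for rats.

1. Before necropsy, repeat the recordings with quieter tones, including in young rats. This may expose deficits, although a normal result would still not establish survival.
2. Collect the recorded cochleae from both diet groups, along with young and middle-aged ears of the same strain and sex. This matters most, because discarded tissue cannot be recovered.
3. Dissect whole mounts and label them with phalloidin plus a hair cell marker such as myosin VI.
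4. Image from apex to base, noting each field's distance from the apex. Use a rat frequency map to include every place you will discuss. An intact base can coexist with a depleted apex, so take particular care over low and middle frequencies.
5. Score outer and inner hair cells separately along 100 micrometer lengths, with more fields wherever gaps are uneven.
6. For each animal and place, calculate percent survival as 100 × old density / mean young density at that place. Compare diets on these values.
7. Set survival against amplitude change at each frequency. Where they conflict, verify the mapping and inspect adjoining fields. Keep low counts that hold up. Scanning electron microscopy of spare ears can show the condition of surviving bundles.

If histology proves impossible, report that both groups maintained their amplitudes at the levels used, that substantial cell loss cannot be excluded, and that the diet's effect on survival is unknown.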